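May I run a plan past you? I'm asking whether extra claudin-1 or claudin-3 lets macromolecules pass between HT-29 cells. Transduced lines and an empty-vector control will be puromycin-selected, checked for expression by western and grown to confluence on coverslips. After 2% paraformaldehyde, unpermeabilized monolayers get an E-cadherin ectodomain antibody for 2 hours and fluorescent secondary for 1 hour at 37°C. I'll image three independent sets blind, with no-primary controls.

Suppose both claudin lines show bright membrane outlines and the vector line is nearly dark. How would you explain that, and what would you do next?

E-cadherin sits on the lateral membrane below the tight junctions, so in an unpermeabilized monolayer an antibody added from above has to get past the seal. Bright outlines would therefore suggest that extra claudin lets something the size of IgG, about 150 kDa, between the cells.

Could the claudins just have moved E-cadherin? HT-29 cells already have plenty at their contacts, so recruiting more wouldn't explain why the vector line is nearly dark. It would have to move above the seal in both lines, and I'd expect apical mistargeting to give staining across the cell tops more than crisp outlines. That makes easier access the much better explanation.

So I'd read this as both claudins making the junctions leakier to macromolecules, plausibly because an excess of one claudin disrupts strand organisation. Next I'd quantify the leak in living monolayers on Transwells, using 4, 40 and 150 kDa fluorescent dextrans alongside electrical resistance. Then I'd stain permeabilized cells for ZO-1, occludin and E-cadherin to see how the junctions have changed.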